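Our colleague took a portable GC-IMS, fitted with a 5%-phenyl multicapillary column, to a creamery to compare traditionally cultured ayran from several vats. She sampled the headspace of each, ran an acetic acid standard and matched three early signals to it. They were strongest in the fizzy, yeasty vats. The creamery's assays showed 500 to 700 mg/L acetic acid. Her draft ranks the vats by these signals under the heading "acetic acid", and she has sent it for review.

Matching retention and drift time to one standard is normal practice, but it cannot exclude other compounds at the same coordinates. With this stationary phase, ethyl acetate can account for two of those signals and diacetyl for the remaining one. Meanwhile, the acid may give nothing at the creamery's concentrations. Her ranking could therefore describe two aroma compounds that the draft never mentions.

The overlap appears on some systems and not on others, so she should test the portable unit itself with individual vials of acetic acid, ethyl acetate, diacetyl and ethanol.

Above all, she should measure an ayran of similar pH and saltiness with little yeast activity and an assayed acetic acid content at least equal to the highest vat's. Absent signals would argue against her heading. She should then rank acid by assay, give tentative aroma labels only where her standards agree, and disclose the overlap.

If diacetyl coincides with the acid, a drift tube near 120 °C is worth trying, provided the unit is rated for it. Otherwise she should use a polar column. Either change requires fresh standards and a check in ethanol-rich ayran, and heating alone may not make the acid detectable.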